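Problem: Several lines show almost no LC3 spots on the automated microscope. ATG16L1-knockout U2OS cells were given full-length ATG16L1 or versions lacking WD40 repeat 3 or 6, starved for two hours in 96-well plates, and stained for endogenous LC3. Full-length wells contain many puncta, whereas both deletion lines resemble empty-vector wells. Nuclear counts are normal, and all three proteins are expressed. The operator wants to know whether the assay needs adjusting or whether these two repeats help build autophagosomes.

Most people first lower the spot threshold or add bafilomycin, then declare both repeats essential when the wells stay blank. But the full-length wells show that detection works, and bafilomycin only preserves LC3-II that has already formed.

Suspect the constructs. The seven repeats close into one propeller, and removing any one can nearly abolish lipidation. The damaged protein may even lose FIP200 binding while retaining the binding site. Removing the entire domain is expected to do less harm.

1. Add a whole-domain deletion, which is the most informative control. Add K490A if you want to impair single-membrane lipidation selectively.
2. Make stable lines with matched expression. Keep the knockout, and confirm that full-length rescue resembles parental cells, since excess ATG16L1 can inhibit autophagy.
3. Fix plates and collect lysates after 0, 1, 3, 6 and 12 hours of starvation or Torin1, adding 24 hours for Torin1. Whole-domain removal can delay the response by hours, so a two-hour image could make that line look inactive too.
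4. Confirm the images by blotting. At each time, flux equals loading-normalized LC3-II with bafilomycin minus that without it.
5. Assess basal turnover by labeling with azidohomoalanine for 18 hours, chasing for two, and reading the label 12 hours later. More label means less degradation. Compare untreated lines directly, because scaling each to its own control erases basal defects.
6. Co-immunoprecipitate FIP200, WIPI2 and ATG5 with ATG16L1 before and after induction. Weak FIP200 or WIPI2 binding with preserved ATG5 binding suggests faulty recruitment.

If the repeat deletions perform worse than whole-domain removal, suspect interference from the remnant and assign neither repeat a specific role. The evidence for this pattern is limited to tagged constructs in HeLa cells, and laboratories disagree about whole-domain removal, so check that ranking in your own cells.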